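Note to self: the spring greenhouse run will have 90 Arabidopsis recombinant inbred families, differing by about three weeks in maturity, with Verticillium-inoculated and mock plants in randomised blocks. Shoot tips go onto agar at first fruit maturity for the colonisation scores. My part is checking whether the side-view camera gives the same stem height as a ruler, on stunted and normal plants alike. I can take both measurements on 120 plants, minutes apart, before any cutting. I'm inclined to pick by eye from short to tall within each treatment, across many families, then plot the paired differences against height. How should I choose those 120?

The camera records how far the plant extends in a side-on image, converted from pixels to length, and you want that to stand for the height a ruler gives. The connection depends on the scale being right and on the software finding the same base and tip that you would. Leaning stems, thin tips or leaves hiding a short stem could break it, and measuring each plant both ways tests exactly those possibilities.

The three-week spread in maturity could matter for interpreting colonisation, since families will be sampled at different ages. It doesn't enter your comparison, because each plant is its own reference and won't grow appreciably in a few minutes. Removing shoot tips would change height, but both readings come before cutting. Block and family effects on true height are also shared by the two readings, while any effect of plant shape on camera error is something that sampling many families will help reveal.

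That leaves picking by eye. It would be a poor way to estimate average height or the effect of Verticillium, but you are estimating neither. You need to see whether disagreement changes from short plants to tall ones, and deliberate coverage serves that better than a random draw, which could leave the extremes sparse. You are also choosing before you know the differences, so you cannot be selecting on the result. The overall spread of differences will describe your chosen mix, while the plot will show how agreement behaves at each height. Choosing within both treatments lets you see whether a stunted, diseased plant is read differently from a healthy one of similar size, wherever their heights overlap.

Go with your inclination. Take about 60 inoculated and 60 mock plants, spread from shortest to tallest within each treatment and across many families. Plot camera minus ruler against the mean of the two readings, with treatments marked, and read the bias and limits of agreement from those pairs.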